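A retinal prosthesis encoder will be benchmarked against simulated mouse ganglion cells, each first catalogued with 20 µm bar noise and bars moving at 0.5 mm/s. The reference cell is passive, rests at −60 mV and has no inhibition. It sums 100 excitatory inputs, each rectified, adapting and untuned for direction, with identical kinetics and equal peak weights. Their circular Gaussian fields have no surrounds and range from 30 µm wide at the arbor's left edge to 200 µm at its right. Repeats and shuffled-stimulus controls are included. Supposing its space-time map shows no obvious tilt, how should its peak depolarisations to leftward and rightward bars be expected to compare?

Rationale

An untilted space-time map indicates that response latency does not vary systematically across the arbor. That is expected with identical input kinetics, since a flashed noise bar reaches every field beneath it at once. A cell with no directional bias would give such a map, but so would one whose timing differences arise only when a stimulus travels into its fields. The map alone therefore cannot predict equal peaks.

The usual sources of direction preference offer little here. There is no inhibition to veto one direction, no active conductance to amplify a sequence, and no tuning in the individual inputs. Passive cable delays could favour motion towards the soma, but they typically last milliseconds, whereas the bar needs 200 ms to cover 100 µm. Reduced driving force during depolarisation should mainly compress any difference in summed excitation.

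The gradient in field size acts on a much larger timescale. An adapting input responds most strongly as the bar enters its field, and is already declining by the time the bar reaches the centre. Taking the stated widths as diameters, entry occurs about 100 µm before the centre for the largest fields and 15 µm before it for the smallest. At 0.5 mm/s, that is a difference in lead of roughly 170 ms. A rightward bar meets the small fields first and recruits the later, larger ones early, bunching their responses together. A leftward bar triggers the large fields well in advance and reaches the small ones after that excitation has faded. Equal peak weights keep the small fields influential, so similar total input can produce different peaks.

The forecast is a larger peak depolarisation for rightward bars, moving from small fields towards large ones, with a lower, broader response to leftward bars. Confidence in the sign is fairly high, although the magnitude depends on arbor width and adaptation speed and could be modest. The cell's directional label should accordingly come from its moving-bar responses.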